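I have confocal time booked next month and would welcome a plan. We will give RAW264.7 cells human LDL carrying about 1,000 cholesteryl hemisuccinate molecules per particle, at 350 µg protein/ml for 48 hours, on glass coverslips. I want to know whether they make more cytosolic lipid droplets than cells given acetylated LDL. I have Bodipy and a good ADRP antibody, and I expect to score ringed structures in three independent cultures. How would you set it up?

You need one more antibody, against LAMP-2. Acetylated LDL gives true droplets, but your enriched LDL produces ADRP rings in cells packed with large endolysosomal deposits. Most of the storage is likely to be in that compartment, so scoring rings could exaggerate droplets in precisely the group you care about. Labs disagree in their results here, which is why the plan includes a check of your own cultures.

1. Keep your dose and timing, and add native LDL as a baseline. Leave serum in, as experience at the bench is that native LDL loads these cells heavily without it. Track viability, since hemisuccinate is toxic.

2. On spare coverslips, find one permeabilization that preserves ADRP, LAMP-2 and Bodipy. Avoid comparing a saponin-treated ADRP sample with an isopropanol-treated LAMP-2 sample, because each treatment might favor different structures.

3. Apply all three stains together, and image every group with matching settings.

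4. Plot intensity across individual structures in single slices. Read a Bodipy peak between two LAMP-2 peaks as an endolysosome.

5. See where the ADRP falls. Rings shared with LAMP-2 tell you that ADRP alone is unreliable in your hands. Rings on separate structures tell you that there are two populations to count.

6. Try this scoring first. Place the LAMP-2 threshold so that droplets in your acetylated LDL group are negative, hold it fixed, and count a structure as a droplet only when it is ADRP-positive and LAMP-2-negative.

7. Alongside the counts, report 100 × class volume ÷ total Bodipy volume for each cell. Give droplets, LAMP-2-only structures, double-positives and unresolved objects their own columns.

Order the antibody now, and decide which LDL makes more droplets from the LAMP-2-negative counts across your three cultures.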